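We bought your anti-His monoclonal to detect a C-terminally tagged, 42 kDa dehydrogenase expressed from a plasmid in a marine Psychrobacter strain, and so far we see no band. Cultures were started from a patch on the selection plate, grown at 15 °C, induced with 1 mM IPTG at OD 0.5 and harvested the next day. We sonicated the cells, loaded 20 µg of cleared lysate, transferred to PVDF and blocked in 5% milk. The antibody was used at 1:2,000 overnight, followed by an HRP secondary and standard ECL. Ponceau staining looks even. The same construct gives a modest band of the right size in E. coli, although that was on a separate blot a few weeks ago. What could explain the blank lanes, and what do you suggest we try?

My best bet is low expression in Psychrobacter, since the band is modest even in E. coli and its promoters can transfer poorly. T7 won't work at all without T7 polymerase. The protein could also be insoluble and lost during clearing, or the culture may lack the plasmid, since patches can harbor surviving donors or untransformed cells.

Run one blot with induced E. coli lysate alongside Psychrobacter whole cells boiled in SDS buffer, cleared lysate, pellet and an empty-vector control. Start from a purified colony, confirm species and plasmid by PCR, and maintain selection. If no Psychrobacter colony carries it, check the replicon, since pBBR1 and ColE1 vectors may not replicate in some strains. Test your empty vector alongside a shuttle with a native Psychrobacter replicon before recloning.

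If E. coli is blank too, check transfer, secondary and ECL, then try 1:1,000 antibody in 3% BSA. If signal is in the pellet, reduce induction. If only E. coli is positive, enrich on nickel resin with protease inhibitors and use more sensitive ECL. Failing that, try a promoter proven in Psychrobacter.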